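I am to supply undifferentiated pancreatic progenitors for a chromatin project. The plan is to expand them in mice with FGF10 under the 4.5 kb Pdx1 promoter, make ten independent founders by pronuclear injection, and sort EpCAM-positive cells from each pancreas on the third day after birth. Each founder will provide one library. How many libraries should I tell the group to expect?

Answering ten would assume that the signal acts only where the promoter is said to work. But "specific" just summarises the tissues and stages that somebody examined, and a new use can expose exceptions. I remember that NK1.1, a marker for sorting one kind of T cell, favours a different kind in another mouse strain, for unknown reasons.

Where might my exception be? Lung comes from the foregut, as pancreas does, and it responds strongly to FGF10. A lung defect could be tolerated in the womb and then kill at birth, before my harvest. I would overestimate the yield and be left with a selected set of survivors.

Reasoning can't give me the frequency, but for this construct it is roughly known. About half of founders develop severe lung malformation, with death around birth. Early lung expresses PDX1 weakly and briefly, and FGF10 probably keeps those cells, and hence its own production, going. So I might get only five libraries, though that estimate rests on little evidence.

I'll ask to harvest at embryonic day 18.5 instead, and list lung as an expected expression site. From every founder I'll keep all five lobes separately, because sometimes only one is abnormal. Each will get sections at several levels, in situ hybridization and transgene-specific RT-PCR, with nontransgenic littermates as negatives.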